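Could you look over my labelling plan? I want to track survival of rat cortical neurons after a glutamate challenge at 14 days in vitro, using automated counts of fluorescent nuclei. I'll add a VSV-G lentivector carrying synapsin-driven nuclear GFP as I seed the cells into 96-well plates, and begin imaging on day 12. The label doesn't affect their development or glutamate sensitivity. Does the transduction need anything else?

Your vector goes in at seeding, and that settles the delivery question. The neurons will be established when you image them, but they will have been transduced long before.

Delivery gets harder when it has to wait until the culture matures, probably because matrix builds up around the cells. If you had to transduce on day 12, I would suggest trying 10–30 U/mL hyaluronidase with the vector, which increases the proportion of rat cortical neurons reached. Your label can be present throughout, so there is no reason to wait or to add a treatment whose influence on glutamate responses you would then have to check.

Add your normal vector dose as you plate, and feed on your normal schedule. After about a week, stain a spare well for a neuronal marker to confirm that enough neurons have green nuclei. Take baseline counts from day 12, apply glutamate or vehicle on day 14, and express survival relative to each well's own baseline. Go ahead with vector alone, as you planned.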